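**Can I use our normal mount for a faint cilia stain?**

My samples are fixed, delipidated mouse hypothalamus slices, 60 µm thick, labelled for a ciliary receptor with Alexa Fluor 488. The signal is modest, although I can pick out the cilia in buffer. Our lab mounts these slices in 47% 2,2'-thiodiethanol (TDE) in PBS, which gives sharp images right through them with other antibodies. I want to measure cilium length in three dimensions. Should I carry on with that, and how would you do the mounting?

**Best answer**

Yes, carry on. The time to rethink the mount for a faint Alexa Fluor 488 stain is when it contains iohexol (Histodenz) or a related iodinated contrast agent. Those compounds dim xanthene dyes, including yours, and standard RIMS contains a great deal of iohexol. Your mixture of TDE and PBS has no iodinated ingredient. It also already reaches the depth you need, so you have no reason to change it.

I would do the mounting like this:

1. Finish your usual PBS washes, keeping the slices covered with foil. Leftover secondary antibody makes thin structures harder to outline.
2. Make the 47% TDE according to your lab's existing recipe, and mix until no streaks remain. Prepare enough for the whole experiment so that every slice has the same refractive index.
3. Move the slices into an ample volume and agitate gently until they look uniformly clear. Your normal incubation time should be fine. Keep it the same throughout, because any change in tissue size will affect your lengths.
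4. Lay each slice flat inside a thin spacer, add the solution it was soaking in, and seal the coverslip. The spacer stops you from squashing cilia that run vertically.
5. Use the objective and collar setting that work for your other stains. Choose the lowest laser power that shows the ends of the cilia clearly, and use the software's Nyquist setting for pixel size and z-step.
6. Collect stacks through the slice, applying your usual axial correction if the immersion liquid and mount differ in refractive index.
7. Trace only cilia that lie entirely within the stack, since those cut at a surface will read short.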